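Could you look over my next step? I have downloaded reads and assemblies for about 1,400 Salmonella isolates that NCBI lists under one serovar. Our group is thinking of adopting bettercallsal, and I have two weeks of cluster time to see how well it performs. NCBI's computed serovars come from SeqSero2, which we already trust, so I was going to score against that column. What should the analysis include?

Spend some of that time running SeqSero2 yourself. Your calls may differ from NCBI's by a few percent, largely toward one other serovar, and that could account for most of bettercallsal's apparent mistakes. The cause is unknown and the evidence is limited, so check your own rate.

Run SISTR too, storing its antigen, core genome MLST (cgMLST) and overall calls separately. Calculate matches over isolates compared for all source pairs. Group disagreements by serovar and antigen, separating incomplete formulas and likely mixtures, which show multiple bettercallsal serovars and SISTR warnings.

For each group, build a fliC, fljB or rfb tree, as appropriate, with undisputed isolates and references for the alternative. Then cluster cgMLST alleles and gene content separately. Rename a group when these and your local calls agree, even if the cgMLST label objects, as it merely names the closest reference. Leave groups supported only by genome similarity unresolved, and try antisera if you can.

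Present results with and without those groups, and call them concordance, because bettercallsal's reference labels also come from NCBI.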